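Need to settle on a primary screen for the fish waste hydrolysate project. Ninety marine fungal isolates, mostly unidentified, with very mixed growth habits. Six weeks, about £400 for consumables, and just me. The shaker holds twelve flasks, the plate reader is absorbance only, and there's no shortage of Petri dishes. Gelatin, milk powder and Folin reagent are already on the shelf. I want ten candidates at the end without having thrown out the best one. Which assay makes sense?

I'd grow everything in small static cultures and test the supernatants in wells cut into agar. It's cheap, bypasses the shaker, and avoids colony halo ratios, which can badly underrate fast spreaders.

1. In weeks one and two, grow duplicates in 10 mL of medium in loosely capped jars, using about 2% minced fish waste in half-strength seawater, autoclaved. Sample on days 4, 8 and 14 to catch slow growers, then spin and freeze.
2. In week three, load 50 µL into 6 mm wells in both 1% milk and 1% gelatin agar, buffered to your process pH. Include uninoculated medium and a known protease. Read after 24 h at 30 °C, developing the gelatin with saturated ammonium sulfate.
3. In weeks four and five, shake the best 24 in two batches. Choose them by their best result on either substrate, keeping a few places for isolates that were active despite poor growth, as aeration may help them.
4. In week six, choose ten by digestion of actual fish waste at your process temperature. Stop with TCA, spin, and read with sodium carbonate and Folin at 750 nm against tyrosine. Time zero blanks are essential because fish gives a high background.

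Spend the money on tubes, microplates and those few reagents. Azocasein is a more sensitive fallback if zones are faint. Keep stocks of all ninety, and handle these unknowns in a safety cabinet.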